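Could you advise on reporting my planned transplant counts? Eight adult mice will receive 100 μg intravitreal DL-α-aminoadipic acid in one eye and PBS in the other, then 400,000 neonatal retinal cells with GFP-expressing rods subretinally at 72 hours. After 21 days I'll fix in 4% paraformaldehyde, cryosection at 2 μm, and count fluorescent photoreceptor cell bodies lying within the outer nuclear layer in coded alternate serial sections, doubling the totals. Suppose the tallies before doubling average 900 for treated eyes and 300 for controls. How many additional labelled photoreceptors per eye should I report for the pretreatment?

Doubling gives 1,800 versus 600, apparently 1,200 additional cells. But that assumes each cell appears in only one section. Could drug-induced swelling make cells span three and get counted twice? In fact, a normal rod cell body is roughly 5 μm across, so it already spans three or four of your 2 μm sections. Both eyes will be overcounted without any swelling.

The Abercrombie correction is thickness divided by thickness plus diameter, or about 2/7. That gives roughly 510 versus 170 cells, somewhat more if you miss faint edge fragments. Swelling to 6 μm would add only about 14% to the treated count, and explaining a tripling would require implausible 19 μm bodies. The threefold ratio therefore largely survives, but the absolute difference does not.

Measure cell body diameters in each group and correct separately, or use a physical disector on adjacent sections to count each cell once. You shouldn't report 1,200. Pending those measurements, the estimate is **roughly 350 additional labelled photoreceptors per eye**.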